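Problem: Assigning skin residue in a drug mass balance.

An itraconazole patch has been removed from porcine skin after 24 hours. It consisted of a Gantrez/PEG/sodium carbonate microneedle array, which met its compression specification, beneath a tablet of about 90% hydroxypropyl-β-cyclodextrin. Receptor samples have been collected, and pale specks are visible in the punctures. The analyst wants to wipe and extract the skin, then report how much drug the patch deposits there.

The specks lie where Gantrez/PEG needles spent a day beneath concentrated cyclodextrin. That combination can detach tips even from arrays that are strong when dry, and extraction would count any drug inside those fragments as delivered to tissue.

1. Do not wipe yet. Magnify the site and the array, and see whether filled pores correspond to blunt needles.
2. Record 100 × needles missing tips / needles originally present for every replicate.
3. Repeat the full wear period with the real tablet alongside a version made with glucose instead of cyclodextrin. Breakage with cyclodextrin alone suggests incompatibility, while breakage with both suggests curing, swelling or handling faults.
4. If the pair is incompatible, keep the solubilizer and replace the gel. Use 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight in water, dried and then cured at 130 °C for three hours. Check it in the same way.

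Evidence on this failure is sparse, so let the inspection decide. Report deposition only for patches that are removed intact.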